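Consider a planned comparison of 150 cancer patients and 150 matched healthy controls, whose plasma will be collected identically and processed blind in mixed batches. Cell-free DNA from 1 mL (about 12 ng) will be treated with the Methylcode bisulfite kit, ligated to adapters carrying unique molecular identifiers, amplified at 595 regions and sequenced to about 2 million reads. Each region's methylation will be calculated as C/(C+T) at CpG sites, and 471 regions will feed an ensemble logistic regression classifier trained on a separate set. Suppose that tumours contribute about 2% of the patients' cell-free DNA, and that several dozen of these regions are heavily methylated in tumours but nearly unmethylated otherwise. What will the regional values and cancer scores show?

If I imagine this study giving a wrong answer despite tidy controls, my first suspect is incomplete conversion. An unconverted cytosine reads as methylated, and a poorly converted sample would rise at every region together, so averaging wouldn't remove the error. How large would it need to be? With tumour DNA at 2% and heavily methylated, I expect a signal of roughly 1.5 to 2 percentage points. Commercial kits typically leave about 0.5% or less unconverted, with smaller differences between samples. Conversion would have to be several times worse to rival the signal, and identical collection with mixed batches gives it no reason to favour patients. It could produce an occasional outlier, which non-CpG cytosines in the same reads would expose, but hardly a false group difference.

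My second suspect is the loss of molecules, which a healthy read count can conceal. Twelve nanograms is about 3,600 haploid genomes, or around 70 tumour copies per locus. If bisulfite damage and library preparation leave roughly 5 to 20%, I have about 180 to 700 molecules per region, of which about 4 to 14 come from tumour. Ligation follows conversion, so the bisulfite cannot break finished library molecules. Around 3,400 reads per region should sample most of the survivors, and the molecular identifiers reveal their number. Single regions will be noisy, but several dozen together supply hundreds of tumour molecules. Recovery would have to be far worse to erase that.

I therefore expect the informative regions to read roughly 2 percentage points higher in patients, for example 2 to 2.5% against about 0.5% in controls, with appreciable scatter and little change elsewhere. The separately trained classifier should combine those small shifts into clearly higher cancer scores and separate the groups well, with misses mainly among patients whose tumour fraction falls well below 2%.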